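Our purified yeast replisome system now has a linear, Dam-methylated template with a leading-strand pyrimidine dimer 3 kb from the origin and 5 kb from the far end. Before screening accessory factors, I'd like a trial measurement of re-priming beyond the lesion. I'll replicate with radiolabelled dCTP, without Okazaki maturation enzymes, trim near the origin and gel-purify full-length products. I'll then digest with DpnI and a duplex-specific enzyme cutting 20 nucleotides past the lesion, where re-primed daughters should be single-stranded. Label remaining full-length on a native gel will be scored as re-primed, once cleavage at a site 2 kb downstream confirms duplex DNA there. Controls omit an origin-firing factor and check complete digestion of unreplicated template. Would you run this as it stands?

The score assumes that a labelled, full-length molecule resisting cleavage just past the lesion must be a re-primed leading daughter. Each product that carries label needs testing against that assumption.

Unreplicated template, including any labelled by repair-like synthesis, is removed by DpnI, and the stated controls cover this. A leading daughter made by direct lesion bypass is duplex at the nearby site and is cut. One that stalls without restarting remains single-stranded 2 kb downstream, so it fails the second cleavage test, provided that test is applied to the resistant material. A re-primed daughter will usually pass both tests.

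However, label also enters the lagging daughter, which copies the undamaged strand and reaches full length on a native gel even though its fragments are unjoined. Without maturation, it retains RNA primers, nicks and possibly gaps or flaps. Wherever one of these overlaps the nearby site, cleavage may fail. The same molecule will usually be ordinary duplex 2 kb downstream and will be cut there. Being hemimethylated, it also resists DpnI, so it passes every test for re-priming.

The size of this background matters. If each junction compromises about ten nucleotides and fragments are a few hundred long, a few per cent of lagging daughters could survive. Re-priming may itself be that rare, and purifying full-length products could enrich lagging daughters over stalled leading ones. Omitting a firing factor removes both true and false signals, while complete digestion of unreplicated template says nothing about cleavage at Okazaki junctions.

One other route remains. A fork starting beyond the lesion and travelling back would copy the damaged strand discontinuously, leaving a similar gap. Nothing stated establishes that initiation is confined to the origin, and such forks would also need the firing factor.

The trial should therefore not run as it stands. The deciding question is what the labelled strands inside the resistant band look like. Both false routes leave short, unjoined fragments. True leading-strand restart instead leaves two long products, one of roughly 3 kb ending at the dimer and one of nearly 5 kb beyond it. A denaturing second dimension after the native gel separates these directly. Subtracting a lesion-free signal would be less secure, since the lesion might itself increase interruptions in the nearby lagging strand.

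It would also help to require resistance at several neighbouring sites, because a single Okazaki junction should rarely block them all. Logic alone does not reveal whether true gaps are long enough to survive this. Experimental results indicate that some exceed about 85 nucleotides, and that three cuts staggered over that distance remove most lagging contamination. This is a rough guide from limited evidence, so compare the single and triple digests for loss of short fragments and retention of the long pair.

Run the trial with the staggered cuts and the two-dimensional readout. Quantify the restart strand where it accompanies the stalled strand and depends on origin firing, recognising that restart very close to the lesion will go uncounted.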